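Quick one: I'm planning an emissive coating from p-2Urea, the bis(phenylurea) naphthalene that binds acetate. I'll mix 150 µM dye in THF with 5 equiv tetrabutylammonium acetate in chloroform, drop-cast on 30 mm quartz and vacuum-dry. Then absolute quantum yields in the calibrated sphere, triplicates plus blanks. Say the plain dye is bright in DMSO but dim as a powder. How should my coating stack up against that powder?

Brightness in DMSO and dimness as a powder suggest quenching through packing, encouraged by urea-to-urea hydrogen bonds. Acetate caps those NH groups, and its bulky counterion holds neighbouring naphthalenes apart.

If the result misled despite clean blanks and agreeing triplicates, one unseen cause could be surplus salt. Five equivalents make the coating roughly 80% salt by mass, so dilution and reduced reabsorption could contribute substantially. However, reduced quenching is a real gain for a coating. It would undermine only a claim that binding alone caused the improvement, which would need a comparison with a non-binding salt.

Another unseen step is drying, when dye could crystallise separately and reproduce the powder. That would require most of it to shed acetate, which is unlikely with excess anion concentrating in weakly competing solvents. Finally, the film could absorb too little: 100 µl supplies only 15 nmol over about 7 cm², giving an absorbance of roughly 0.02. The sphere will reveal this, and casting around 0.5–1 ml in portions should suffice.

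The coating should have a clearly higher quantum yield than the powder, probably with the complex's red-shifted emission, although it need not match the DMSO solution. It should be measured dry, since the salt is hygroscopic.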